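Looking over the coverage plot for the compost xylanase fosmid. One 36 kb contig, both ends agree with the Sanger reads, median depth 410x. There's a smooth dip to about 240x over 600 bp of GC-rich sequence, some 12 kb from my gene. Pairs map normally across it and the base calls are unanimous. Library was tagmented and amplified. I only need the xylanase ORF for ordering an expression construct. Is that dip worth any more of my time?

No, go ahead and order the construct. A smooth dip over GC-rich sequence is typical of a tagmented, amplified library, and 240x is still ample. Normal pairing and unanimous calls give you no reason to suspect a misassembly, and the region is 12 kb from your gene anyway.

Your time is better spent on the construct design:

- Confirm the start codon against close homologs and look for a ribosome binding site just upstream, because gene callers sometimes choose the wrong start.
- Run SignalP, since many xylanases are secreted. For cytoplasmic expression in E. coli, omit any signal peptide and supply a new start codon.
- Check the domains with InterPro. I would keep any carbohydrate-binding module in the first construct, as it can affect stability and activity on insoluble xylan.
- Codon optimize if the gene is GC-rich, exclude your cloning sites, and check the tag's reading frame. Leave out the stop codon if the tag is C-terminal.

A His-tagged pET construct in BL21(DE3), induced with 0.1 to 0.5 mM IPTG overnight at 18 °C, is a sensible first try. Keep the fosmid clone as a positive control for the activity assay.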